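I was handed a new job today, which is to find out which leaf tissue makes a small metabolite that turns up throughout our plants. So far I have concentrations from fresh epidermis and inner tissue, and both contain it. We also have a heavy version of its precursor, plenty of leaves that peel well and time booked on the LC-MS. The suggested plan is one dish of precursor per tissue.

What I measure in a tissue is what it made or received, minus what it lost. Separate dishes stop imports but can greatly increase losses. Lupin epidermis sheds nearly all its alkaloids within hours of isolation, making a real source look idle. Saving the medium would not necessarily protect me, because the product might be metabolized.

So I will label intact leaves and take them apart only at harvest. I cannot assume our species acts like lupin, but I would trust an isolated tissue only after comparing its unlabeled content before and after incubation.

I need plants rich in the compound to get a clear signal. Their detached leaves will drink labeled precursor continuously through the petiole under normal growth conditions, while controls get unlabeled precursor. I will pilot 5 mM in water, borrowing the lupin condition.

I will collect at least three leaves each at 0, 6, 10, 18 and 24 hours. I must keep the early points, since movement will blur the origin. Each lower peel and its remainder go straight into liquid nitrogen separately. The remainder still has upper epidermis, so I will mount a portion upper side down on a slide, freeze it on dry ice and scrape off mesophyll, accepting some veins.

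I need labeled precursor, labeled product and unlabeled product, all normalized to mass and an internal standard. My candidate source should lead in labeled product and in 100 × labeled / (labeled + unlabeled), though a large old pool could depress that percentage. If it leads without holding more precursor, delivery is an unlikely explanation. Faint labeling may mean I need to feed longer.

Quick import could still fool me. Before naming a source, I want pathway gene expression from fresh tissues or mass spectrometry images of early leaf sections.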